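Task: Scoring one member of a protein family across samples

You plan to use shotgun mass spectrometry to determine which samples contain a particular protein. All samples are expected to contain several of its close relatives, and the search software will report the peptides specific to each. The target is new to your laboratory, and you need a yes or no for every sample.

Risk: Samples without the gene may still pass a two-peptide rule. This happens with a snake venom metalloproteinase, although some knockouts in other families give no unique peptides.

Check: Inject a strong positive, wash as usual, then inject a known negative containing the relatives. Search everything identically with match-between-runs off. A clean negative means standard rules may do for separate runs.

Separate runs: Compare the abundance of matching peptides and their coverage across samples, omitting shared and never-observed sequence. Weak, discontinuous evidence indicates probable absence, though it cannot exclude slight expression. Check loading with an abundant relative expected throughout.

Tandem mass tag batches: Disregard coverage when positives and negatives are mixed, since a negative can show nearly every detected peptide. Compare intensities with known negatives in that batch. Expect positives to be roughly ninefold higher, or just two- to threefold for weak peptides and some batches.

Decision: Verify representative and ambiguous samples by DNA, RNA or antibody, and enter "yes" only for those clearly above the negative.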